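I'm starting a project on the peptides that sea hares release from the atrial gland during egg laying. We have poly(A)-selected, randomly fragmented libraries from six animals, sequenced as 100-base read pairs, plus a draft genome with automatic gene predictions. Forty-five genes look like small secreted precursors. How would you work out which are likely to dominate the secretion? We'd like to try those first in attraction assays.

I would rank them by coverage of the coding sequence (CDS) alone. A small precursor gene can have most of its reads in a long 3′ untranslated region (UTR), so whole-transcript TPM can make a minor product look dominant. Dividing by transcript length cannot correct such uneven coverage.

1. Map to the genome with a splice-aware aligner, and check all 45 CDS boundaries against the reads. Automatic predictions often misdraw or miss small genes.

2. Count aligned bases from start codon to stop codon, since default exon counting includes UTRs. Count overlapping mates once, share multimapping reads fractionally, and pool paralogues you cannot distinguish.

3. Divide by CDS length to get depth. Counting whole fragments would favour tiny CDSs, which many fragments only partly overlap. Avoid mapping to extracted CDSs that are near your fragment length.

4. In each animal, calculate CDS-based TPM = 1,000,000 × gene depth / summed depth of all coding genes. Rank by the mean of the six values.

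5. As diagnostics, calculate ordinary TPM and the ratio of 3′ UTR depth to CDS depth. No cutoff is established, so compare with similarly long transcripts in the same library. A widespread 3′ excess suggests degradation combined with poly(A) selection. An isolated one suggests something particular to that gene, or an annotation or mapping error.

6. Look at coverage for every front-runner and every gene that moves sharply, making sure that reads cover the mature peptide. Where UTR reads explain a disagreement, follow the CDS ranking. With even coverage, the two should broadly match.

Your libraries suit this plan, whereas 3′-tag libraries would not. The correction rests on few genes and lacks benchmarking, and the imbalance has no known cause or frequency. RNA also cannot reveal differences in translation, processing or peptide stability, so try to confirm your shortlist by mass spectrometry of the secretion.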